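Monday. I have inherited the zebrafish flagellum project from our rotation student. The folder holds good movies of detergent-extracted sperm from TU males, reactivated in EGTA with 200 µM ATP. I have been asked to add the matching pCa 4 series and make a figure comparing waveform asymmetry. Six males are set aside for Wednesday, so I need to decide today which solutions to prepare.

I should choose the ATP level afresh at pCa 4, starting from 50 µM, before filming anything for the figure. Simply adding calcium to the inherited mix could waste all six samples. Higher ATP buys speed at the cost of how many sperm reactivate, and in high calcium 150–200 µM can cost all of them. Those good EGTA movies therefore cannot vouch for the recipe.

I'll prepare eight tubes: 50, 100, 150 and 200 µM ATP, each with 0.1 mM CaCl₂ or 0.1 mM EGTA. All get 50 µM ADP to limit scatter in frequency. Extracted sperm stay on ice and get used within the hour. I want the whole range because the cutoff is not well established and could shift in our buffer.

I'll tally beating cells apart from beat rate, and pick the level with the most steady beaters in calcium, even if they look sluggish. Then I'll refilm the EGTA controls to match. The figure will show the fraction beating beside asymmetry, taken as the absolute slope of pooled tangent angle against arc length.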